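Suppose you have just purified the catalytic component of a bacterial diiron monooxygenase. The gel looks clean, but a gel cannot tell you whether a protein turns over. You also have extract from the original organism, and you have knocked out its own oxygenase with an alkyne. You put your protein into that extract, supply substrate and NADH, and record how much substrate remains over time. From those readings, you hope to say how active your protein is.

The slope you record comes from oxygenase molecules that receive both electrons and help from a coupling protein. The extract provides all of that support, and its supply is fixed. At first, more oxygenase gives more turnover. Beyond some point, the total rate can actually fall, probably because the surplus holds scarce partners in incomplete complexes. So one generous addition can make healthy enzyme look dead.

Instead, measure the extract protein, hold it constant, and multiply its mass by 0.1. Test that mass of oxygenase, along with a quarter, a half and double. The window can be narrow, and two and a half times the starting amount may give you nothing. Include inactivated extract alone, and run mock-treated extract with and without your top dose to expose inhibition.

Where the response is proportional, subtract the inactivated extract's rate and divide by oxygenase mass. That is your apparent specific activity. If nothing responds, use less, or add equimolar ferredoxin and coupling protein. The ratio rests on slender evidence, so find the curve again for each enzyme.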